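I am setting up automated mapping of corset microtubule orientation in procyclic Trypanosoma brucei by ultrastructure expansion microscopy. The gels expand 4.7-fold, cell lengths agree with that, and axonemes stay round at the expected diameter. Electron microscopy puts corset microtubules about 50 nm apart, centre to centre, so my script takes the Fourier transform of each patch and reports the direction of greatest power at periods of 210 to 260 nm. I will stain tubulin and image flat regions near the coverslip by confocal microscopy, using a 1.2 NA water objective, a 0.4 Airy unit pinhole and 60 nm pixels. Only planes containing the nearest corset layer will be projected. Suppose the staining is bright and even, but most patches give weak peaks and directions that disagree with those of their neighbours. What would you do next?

Your expected period is about 235 nm, so 60 nm pixels give nearly four samples per cycle, which is enough. The water objective suits the gel, working near the coverslip limits aberration, and projecting only the nearest layer avoids mixing opposite sides of the cell. Resolution is tighter. With a green dye and that small pinhole, the period should be transmitted at reduced contrast, while a far-red dye would leave less margin. Bright staining helps, so I would not blame the optics yet.

I am less sure that the gel contains a regular 235 nm repeat. That number comes from multiplying an electron microscopy spacing by an expansion factor checked on other structures. Cell length tests expansion mainly along the corset microtubules, and axoneme diameter tests a separate assembly with different connections. Neither measures the gaps between neighbouring corset microtubules. Their crosslinks must be disrupted for the sheet to expand evenly. If some persist, microtubules could remain in close groups with wider gaps between them, even in a cell of the right overall size.

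Your script would then be searching a band with little real signal. Tighter spacings would blur together, wider ones would fall outside the window, and irregular ones would spread their power over many frequencies. Because the script always reports a maximum, it would return directions chosen largely by noise. That would explain both the weak peaks and the disagreement between neighbours, without any disorder in the original corset. Uneven expansion is my leading suspicion, but weak optical contrast could look similar, and these results do not separate them.

I would pause the mapping and measure the spacing directly in a few flat regions of the same gel, using a finer method such as STED or structured illumination. Compare profiles across the microtubules with the full confocal spectra of those regions. A regular 235 nm repeat would point back to imaging contrast, whereas shifted or uneven gaps would mean replacing the fixed band with an estimate of local ridge direction.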